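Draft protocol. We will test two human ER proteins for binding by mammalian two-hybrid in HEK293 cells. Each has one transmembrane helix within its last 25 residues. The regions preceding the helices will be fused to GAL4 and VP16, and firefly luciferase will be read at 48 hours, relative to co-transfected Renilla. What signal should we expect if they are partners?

Comments. Uneven transfection is the obvious worry, but Renilla normalisation covers that. My concern is that incomplete proteins represent complete ones. Recognition can depend on adjoining material that completes a surface or holds it in shape. Thus a nanobody may bind the histone pair H2A–H2B while ignoring either histone offered separately.

Here the absent neighbours are the anchors, which may contribute contacts or positioning. True partners could therefore read at background and be dismissed.

In yeast GAL4 two-hybrid, tail-anchored ER proteins can interact selectively when whole and lose the signal without an anchor. That is only a suspicion for mammalian cells, so test it:

1. Make full-length proteins the primary constructs, with GAL4 or VP16 at the N-terminus, in both orientations.
2. Run single and double anchor deletions alongside, checking expression by blot.
3. Include an unrelated tail-anchored ER protein. If anchors matter and the assay tolerates them, the intact pair should exceed both this control and the deletions.
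4. If everything is blank, try co-immunoprecipitation of the full-length proteins.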